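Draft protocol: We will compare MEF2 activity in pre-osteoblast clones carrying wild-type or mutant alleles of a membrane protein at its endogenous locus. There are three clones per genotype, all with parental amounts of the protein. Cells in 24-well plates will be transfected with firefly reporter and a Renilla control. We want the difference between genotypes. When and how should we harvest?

Comments: Ranking variants through a shared downstream response calls for asking how hard that response is being driven. When plasmids flood cells with an activator, a weaker variant can draw level with a stronger one within a day, probably by saturating the pathway.

That requires surplus activator, and these clones have none. Only the reporters are transfected, while the membrane protein stays at its natural abundance throughout. Its output at that abundance is what you want to know, so the customary interval for luciferase accumulation is appropriate.

1. Seed all clones at equal density and transfect them from one master mix.
2. Lyse at 24 hours and read both luciferases.
3. Subtract blanks and divide firefly by Renilla.
4. Average the wells for each clone, then compare genotypes with clones as the replicates.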